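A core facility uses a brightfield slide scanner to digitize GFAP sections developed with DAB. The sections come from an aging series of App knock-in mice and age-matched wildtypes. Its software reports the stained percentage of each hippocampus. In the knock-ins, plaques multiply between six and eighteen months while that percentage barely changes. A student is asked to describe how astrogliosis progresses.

Question 1: Does the flat curve show that the astrocyte response has stalled?

Answer: No. Growing GFAP-rich clusters near plaques can be balanced, or outweighed, by declining GFAP elsewhere. Any instrument that sums stained pixels merges these changes, whether the label is brown or fluorescent.

Question 2: What should the student calculate?

Answer: The student needs clustered coverage alongside total coverage. After applying one threshold to the DAB signal, they should keep connected objects above a size limit, without splitting them or filling holes. They can try 1400 µm², adapt it on pilot scans to reject most individual astrocytes, and use the final value at every age. Pooling each mouse's sections, total coverage is 100 × stained area / region area, and clustered coverage is 100 × kept area / region area. Both should be reported by subregion, because neighboring layers can change in opposite directions.

Question 3: What would support a focal response, and how secure is that reading?

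Answer: Clustered coverage would climb above age-matched wildtype values while total coverage stayed level or declined. Support for such divergence is mixed, so the student should view the retained objects on the scans and repeat the analysis with slightly different limits.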